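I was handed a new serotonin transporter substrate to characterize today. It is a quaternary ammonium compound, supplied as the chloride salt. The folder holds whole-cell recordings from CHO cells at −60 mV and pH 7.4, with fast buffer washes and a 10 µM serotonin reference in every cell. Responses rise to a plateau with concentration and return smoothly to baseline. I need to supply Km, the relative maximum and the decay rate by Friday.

Is there any reason to distrust these recordings? There would be with a lipophilic amine that can lose a proton. Its neutral form crosses the membrane, inhibits from inside, then escapes and rebinds during washout. For such a compound I would record at pH 5.5 from the beginning and also wash directly into saturating blocker, since a lag behind serotonin can survive acidification yet disappear entirely once rebinding stops. Experience with that remedy varies between labs, so I would have to verify it on our rig.

This substrate is quaternary, though. It stays charged at any bath pH and has no neutral base to diffuse in. Acidifying would gain me nothing, and the existing recordings will do.

I will divide each steady current by that cell's serotonin response and fit I = Imax·C/(Km + C). Then I will fit single exponentials to the buffer washes at the lowest nearly saturating concentration. I will report those as current decay rates, alongside serotonin's, with the voltage and both solutions stated.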